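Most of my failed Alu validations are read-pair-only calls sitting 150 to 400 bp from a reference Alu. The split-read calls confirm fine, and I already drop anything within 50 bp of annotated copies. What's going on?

Most likely, the reference Alu itself is generating these calls. One read anchors in unique sequence, while its mate falls in the neighbouring Alu. If the fragment is unusually long or short, or the mate gets mapped to a similar copy elsewhere, the pair mimics an insertion. This happens out to about one fragment length, so your 50 bp exclusion is too narrow for read pairs. Split reads don't depend on fragment length.

I'd do the following:

1. Inspect ten failures in IGV. The giveaway is anchors on just one side, all pointing towards the reference Alu. Real insertions usually have two clusters facing a separate breakpoint, so require at least two fragments on each side.

2. Realign the mates to the surrounding kilobase or two. Discard pairs that fit locally with normal orientation and spacing, allowing a few mismatches, since the donor's copy may differ from the reference.

3. Require split-read support within roughly 500 to 600 bp of a reference Alu, or your library's 99th percentile insert size. Avoid masking that whole window for split-read calls, because Alus are so dense that you'd lose many real insertions.

4. Test the new rule on your existing validations, checking that it removes the failures and keeps the confirmed calls. To tune the width, plot read-pair-only call density against distance to the nearest Alu and see where the excess ends.

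Also exclude calls of either type within about 200 bp of a RepeatMasker 7SLRNA annotation. Alu descends from 7SL RNA, so these loci produce a few false calls that an Alu-only mask misses.

If a call has convincing support from both sides, the PCR may be at fault. Read-pair breakpoints are imprecise, so your primers could miss the site or land in the neighbouring repeat. Move them outwards into unique sequence and lengthen the extension, then use local assembly or long reads for any important call that remains unresolved.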